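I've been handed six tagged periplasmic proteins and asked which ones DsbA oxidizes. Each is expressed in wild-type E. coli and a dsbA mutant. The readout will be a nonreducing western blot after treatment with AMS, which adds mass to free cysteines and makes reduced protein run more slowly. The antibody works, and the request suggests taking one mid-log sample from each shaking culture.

Would an unshifted band clear a protein? It wouldn't, because aerated mutants can still form some disulfides, probably through air oxidation. My blot shows accumulated protein, so even slowish oxidation could hide a substrate, however evenly I shake.

I therefore need less oxygen. I'll seed both strains sparsely in brim-full, tightly closed screw-cap tubes, run shaken cultures in parallel, and acid-quench immediately on opening. Then I'll compare reduced fractions between strains under each condition. OmpA should shift most in the sealed mutant. Shifts seen only there won't prove a requirement in air.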